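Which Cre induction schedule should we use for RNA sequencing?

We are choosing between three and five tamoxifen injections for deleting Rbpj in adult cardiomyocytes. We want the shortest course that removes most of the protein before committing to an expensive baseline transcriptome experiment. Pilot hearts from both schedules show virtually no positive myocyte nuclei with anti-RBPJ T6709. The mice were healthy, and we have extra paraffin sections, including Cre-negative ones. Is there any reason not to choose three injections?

Hold off, because that stain could make an ineffective schedule look perfect. T6709 behaves as a readout of Notch activation in sections, and a quiet adult heart gives hardly any signal even with RBPJ intact. You could end up sequencing largely undeleted tissue and concluding that RBPJ regulates very little.

Restain both groups and the Cre-negative hearts with an antibody that sees total RBPJ, such as Cell Signaling D10A4. Use pH 9 heat retrieval, a 5% BSA block and a starting dilution of 1:300 overnight at 4°C, followed by an hour in secondary at room temperature. Mouse anti-α-actinin, wheat germ agglutinin and DAPI will help you pick out myocyte nuclei. Non-myocytes should stay positive in every group.

For each schedule, compute 1 − (fraction of myocyte nuclei positive after induction ÷ fraction positive in controls). Choose the shorter course only if it meets your deletion target on that measure.

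Reports on these antibodies do not all agree, so put T6709 on a Cre-negative section too and see how it behaves in your hands.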